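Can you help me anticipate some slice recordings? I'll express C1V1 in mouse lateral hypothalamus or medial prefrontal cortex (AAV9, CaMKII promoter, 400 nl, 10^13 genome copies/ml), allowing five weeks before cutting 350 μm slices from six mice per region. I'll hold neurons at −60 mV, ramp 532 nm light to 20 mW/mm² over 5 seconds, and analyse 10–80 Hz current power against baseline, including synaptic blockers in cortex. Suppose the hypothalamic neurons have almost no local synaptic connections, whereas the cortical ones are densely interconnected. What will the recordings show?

The signal begins as C1V1 photocurrent, which follows the ramp slowly and lies mostly below 10 Hz. To become substantial 10–80 Hz power, it must drive spikes that return to the clamped neuron as synaptic currents. Dense cortical connections provide that route, with recruited interneurons imposing rhythm. Hypothalamic spikes instead leave mainly along axons severed by slicing.

Weak hypothalamic activation could also produce a flat spectrum, but it would have to leave most transduced cells below threshold. That is unlikely with this titre, five weeks of expression and 20 mW/mm², since the promoter works in many lateral hypothalamic neurons and these are readily excited. A few cell-attached recordings would confirm firing.

At the pipette, −60 mV may lie near chloride reversal, hiding some inhibition, but excitatory currents remain visible. Channel noise or escaped spikes could add power, although these are distinguishable from synaptic barrages in the raw traces.

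Cortical neurons should therefore show a clear rise in 10–80 Hz power, probably with a beta or gamma peak, which synaptic blockers largely abolish while sparing the photocurrent. Hypothalamic neurons should show a slow inward current if transduced, with little or no oscillatory increase.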